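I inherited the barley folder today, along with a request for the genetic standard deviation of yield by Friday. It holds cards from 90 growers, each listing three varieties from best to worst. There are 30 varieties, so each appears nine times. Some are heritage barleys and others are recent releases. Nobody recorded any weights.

Each card arises when a grower compares three harvests, each a variety's true merit plus plot noise. Close varieties swap places often, and distant ones almost never do. So my only evidence about distance is the upsets, and nine appearances may give none for the extremes.

I would normally fit Thurstonian means with residual variance one, derive quasi-variances q, and run REML with random varieties and weights 1/q. But the strongest and weakest barleys could have such large q that they scarcely count. I would be describing the middling varieties and reporting too small an SD. Throwing out the extremes would do the same harm.

Nine is thin anyway. I want about 30 growers per variety if genetic SD is less than double the noise SD, and perhaps upwards of 100 otherwise. Those figures come from idealized simulations, so I'll simulate this layout too, trying SDs larger than whatever I estimate.

First I'll list constant winners and losers and plot q against the means. If the tails blow up, Friday's report gets the order and a request for more growers.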